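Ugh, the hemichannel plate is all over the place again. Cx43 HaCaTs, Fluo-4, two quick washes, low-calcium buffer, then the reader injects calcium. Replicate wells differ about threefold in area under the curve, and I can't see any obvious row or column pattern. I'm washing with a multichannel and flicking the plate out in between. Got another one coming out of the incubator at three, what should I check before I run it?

My best bet is uneven cell loss from washing and flicking, since HaCaTs loosen in low calcium. Check the last plate under the microscope if you still have it, and plot each well's area against its pre-injection fluorescence.

1. If weak wells have low baselines or bare patches, suspect cell loss. Check that today's monolayers are even, then skip the flicking and pipette slowly against the wall with warm buffer.
2. If baselines match but responses differ, suspect leftover calcium. Just 5 µL of 1.8 mM medium in 100 µL gives about 90 µM, enough to start closing hemichannels. For a 96-well plate, do four 200 µL washes, leaving about 20 µL each time, and allow the same time in low calcium before each injection. Calcium can also go too low, so if weak wells spike but lack a broad wave at two to three minutes that strong wells show, try buffer with a defined 60 µM.
3. If traces jump or drop abruptly at injection, suspect bubbles or dislodged cells. Prime the injector, slow it down and test it with dye in an empty plate.

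At three, wash a few columns the old way and the rest gently, looking at the cells before and after. Include buffer-only injections, and calculate the area from ΔF/F0 after subtracting cell-free background.

If the scatter persists, finish with about 5 µM ionomycin and normalize to that, and coat the next plate with collagen. Reanalyzing the old plate as ΔF/F0 may rescue it, too.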